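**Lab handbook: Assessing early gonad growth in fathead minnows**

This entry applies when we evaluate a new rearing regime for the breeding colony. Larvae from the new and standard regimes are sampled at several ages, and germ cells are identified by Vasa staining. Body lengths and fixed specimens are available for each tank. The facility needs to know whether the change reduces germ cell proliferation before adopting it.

The customary assay is an EdU bath checked against labeled somatic tissue, but that check cannot validate negative germ cells. In zebrafish larvae, germ cells can remain unlabeled while multiplying. Findings differ across labs, and this zebrafish procedure needs validating in minnows.

1. **Count control germ cells every two days.** This identifies a period of multiplication. Test any EdU protocol then, when zero labeling would indicate failure.
2. **Optimize on spare larvae.** Confirm that the antibodies work in minnows, and titrate digestion, primary antibody and tyramide time against a no-primary control. Fixed settings keep groups comparable.
3. **Preserve matched stages.** Proliferation can change quickly with development. Use 4% paraformaldehyde overnight at 4°C, followed by at least 16 hours in methanol at −20°C.
4. **Prepare the tissue.** Rehydrate, clear obscuring pigment with 3% H2O2 and 0.5% KOH for 10–15 minutes, and use proteinase K to admit antibodies.
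5. **Block for one hour.** PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO limits background.
6. **Probe for phospho-histone H3 (pHH3).** Cells make this mark themselves, so uptake is irrelevant. Combine mouse anti-pHH3 with rabbit anti-Vasa overnight at 4°C.
7. **Amplify pHH3.** An HRP secondary and fluorescent tyramide bring out weak signal. Use a 1:500 fluorescent secondary for Vasa, and add DAPI.
8. **Include nucleus-wide staining.** This choice is critical, because scoring only metaphase and anaphase omits prophase and makes positives seem scarce. Image whole gonads at intervals of 5 µm or less, recording each cell once.
9. **Calculate 100 × pHH3-positive germ cells / all germ cells per gonad.** G2 cells may contribute, so this is a relative index. It is not a division rate and cannot be compared with somatic EdU values.
10. **Corroborate any reduction.** Continue counting, because cell numbers can lag behind the index, and stain for cleaved caspase 3, because death also lowers them.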